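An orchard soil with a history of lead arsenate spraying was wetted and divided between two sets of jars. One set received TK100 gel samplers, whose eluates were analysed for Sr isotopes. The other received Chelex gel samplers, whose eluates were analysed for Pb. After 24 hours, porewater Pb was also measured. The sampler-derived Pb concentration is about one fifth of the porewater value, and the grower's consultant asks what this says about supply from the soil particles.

Start from the eluate and work back to the soil. If elution recovers a fraction fe of the bound Pb, at concentration ce throughout the binding layer and eluate, the original mass was M = ce(Vlayer + Veluate)/fe.

That mass entered through window area A during time t, so the mean flux was M/(At). Driving this flux across thickness Δg, with diffusion coefficient D, requires a mean concentration at the window of cDGT = MΔg/(DAt).

If particles instantly replaced all the Pb withdrawn, cDGT would match the porewater concentration. Slower replacement lets the soil beside the window become depleted. Thus R = cDGT/csolution measures resupply.

This last step assumes that the device does not itself drive Pb off the particles. It becomes doubtful when Pb is collected with TK100, whose released protons can apparently do just that. In this orchard work, the Pb came from Chelex, and the TK100 devices sat in other jars, where their acid could not affect it.

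The usual reading stands without adjustment. An R of about 0.2 shows limited Pb resupply.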